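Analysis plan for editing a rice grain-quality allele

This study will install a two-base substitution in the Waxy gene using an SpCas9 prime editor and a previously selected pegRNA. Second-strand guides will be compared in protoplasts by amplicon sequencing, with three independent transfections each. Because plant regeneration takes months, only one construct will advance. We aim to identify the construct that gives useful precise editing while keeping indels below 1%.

Candidates will be drawn from the edited sequence, on the strand opposite the pegRNA protospacer, accepting both NGG and NAG PAMs. An NGG-only search often yields only guides that also nick unedited DNA, which encourages indels through simultaneous nicking. NAG is recognized weakly but may supply an edit-specific (PE3b) guide.

Guides whose protospacer or PAM depends on the substitution will be tested first, regardless of nick distance. We will prioritize new PAMs and changes within about ten bases of the PAM, breaking ties in favor of NGG. Conventional NGG guides nicking 40–100 bases away will occupy any remaining places.

Every transfection round will include untreated and pegRNA-only samples. Precise editing will be calculated as (T − B)/(1 − B), where T and B are the fractions of correct, indel-free reads in treated and untreated protoplasts.

To be eligible, a guide must remain below the indel ceiling and exceed pegRNA-only editing. This also checks NAG activity, which is sparsely documented and cannot be assumed in rice. The best editing-to-indel ratio will advance. If no guide is eligible, the pegRNA will advance alone.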